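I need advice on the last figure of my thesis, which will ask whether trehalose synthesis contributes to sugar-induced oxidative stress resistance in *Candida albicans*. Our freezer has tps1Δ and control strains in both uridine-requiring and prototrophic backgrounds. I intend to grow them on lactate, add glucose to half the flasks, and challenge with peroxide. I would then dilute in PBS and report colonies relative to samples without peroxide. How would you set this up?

Change the diluent and check it before making the figure. Your mutant loses viability in PBS after growth on lactate. The samples without peroxide correct for this only if they lose the same proportion as the challenged ones, and you cannot assume that.

Put aliquots of both strains, from all glucose and peroxide combinations, into PBS, 1 M sorbitol and fresh medium. Plate after 20 minutes. Cells may divide in medium, so use the wild type's shortfall to interpret the mutant's. Sorbitol needs this check because complete recovery in it has not been established.

For the assay, combine sorbitol dilutions, your matched prototrophs and lower peroxide doses for the more sensitive mutant. Keep the dose constant within each strain's comparison. Under those conditions, an hour in 1% glucose improves wild-type survival and reduces the mutant's. With PBS and uridine auxotrophs, trehalose synthesis can look unnecessary. Which change accounts for the difference is unknown, so adopt all three.

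Make the figure with sorbitol once its counts are close to those in medium and the mutant recovers no worse than wild type in every group.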